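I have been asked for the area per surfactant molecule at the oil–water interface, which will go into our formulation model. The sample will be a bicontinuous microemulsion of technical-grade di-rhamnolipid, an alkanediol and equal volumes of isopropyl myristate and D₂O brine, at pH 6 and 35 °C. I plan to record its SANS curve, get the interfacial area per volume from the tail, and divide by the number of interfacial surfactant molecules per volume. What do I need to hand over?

A quick division would pass off a doubtful area as a molecular property. In these di-rhamnolipid microemulsions, even good Porod fits give an S/V roughly 10–50% above what conventional geometry implies for the domain size, and a roughness t at half or less of ethoxylate values. Any excess would carry straight into my area per molecule.

So I will start with a Teubner–Strey fit of the peak, for the period d and correlation length ξ. Next I will subtract the background, fit I = Kq⁻⁴exp(−q²t²) at high q, and calculate S/V = πφ(1−φ)K/Q, where Q is the invariant and φ is the oil fraction of oil plus water.

Then I will compare that with 14φ(1−φ)/d, which is 3.5/d here. An excess beyond my fit and background uncertainty means my sample shares the discrepancy. It won't tell me which area is right, because the 14 is borrowed from ethoxylates, so I won't rescale anything.

The modellers will get d and ξ as their structural inputs, and an area per molecule marked as apparent, with the peak-based estimate beside it.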